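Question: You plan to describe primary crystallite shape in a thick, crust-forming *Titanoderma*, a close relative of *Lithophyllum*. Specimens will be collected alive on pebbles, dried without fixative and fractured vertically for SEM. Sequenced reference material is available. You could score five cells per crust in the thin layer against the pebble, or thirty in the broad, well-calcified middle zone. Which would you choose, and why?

Model answer: Etching by acidic preservative is the familiar danger for carbonate, but these specimens will never meet a fixative.

The options seem to differ in sample size, but they also differ in anatomical position. Replication reduces random error. It does nothing about a distortion shared by all the cells of one region, so many observations can agree closely and still misrepresent the organism.

The middle zone is perithallus, and the layer on the pebble is hypothallus. In *Lithophyllum*, the former often shows irregular granules while the latter shows orderly rhomboidal plates. This direction is known from observation alone, and the proposed explanation, dissolution followed by recrystallization, remains unproven. If *Titanoderma* behaves similarly, thirty middle cells could give a confident but misleading score of "granular". That is only a suspicion, since even within *Lithophyllum* the evidence is slight and laboratories report mixed findings.

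I would choose the five basal cells, after testing the choice by imaging both zones in the sequenced references. If the pattern carries over, the hypothallus should show distinct plates where the perithallus of the same crust looks ragged.

In each specimen I would examine boundaries between adjacent hypothallial filaments and score only the outermost crystallites, which lie parallel to the membrane. I would view them face-on, since a plate seen from its edge mimics a rod. Where the base was damaged, I would seek secondary hypothallus over a buried conceptacle. Each score would carry the name of its tissue, and be compared only with reference scores from that tissue.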